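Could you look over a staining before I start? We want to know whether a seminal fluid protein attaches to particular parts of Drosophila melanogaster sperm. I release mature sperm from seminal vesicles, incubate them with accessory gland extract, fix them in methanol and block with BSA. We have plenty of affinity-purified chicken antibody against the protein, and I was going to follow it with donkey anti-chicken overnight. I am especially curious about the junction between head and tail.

Put the dye on your chicken antibody and leave out the secondary. Donkey anti-chicken is still mammalian IgG, and most donkey or goat IgG conjugates stain that junction, near the centriole, unaided. You could easily mistake the result for a docking site. Chicken IgY appears to spare the region.

Bring carrier-free antibody to 2 mg/mL in 0.1 M bicarbonate, pH 8.3. React it with a tenfold molar excess of NHS-ester dye for one hour, then desalt. Apply it to your blocked sperm overnight at 4 °C. Follow with three five-minute washes in PBS containing 0.1% Triton X-100 and three in plain PBS, then counterstain DNA and mount. The image will be dimmer without amplification.

Direct labeling is an inference from limited experience with IgY, so test it. Label nonimmune IgY to the same dye load and use it on mature sperm at identical concentration and settings. Work at a dilution where that junction is blank. Younger germ cells would give false reassurance. Finally, a real docking signal should disappear when you omit the extract.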